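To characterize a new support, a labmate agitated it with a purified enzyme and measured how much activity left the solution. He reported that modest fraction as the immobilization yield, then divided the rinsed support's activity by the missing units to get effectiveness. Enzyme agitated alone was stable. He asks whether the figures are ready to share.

The stable control contained no support. Agitation with a support can inactivate enzyme that remains dissolved, so missing activity may overstate binding. Limited evidence suggests this can double the apparent yield and halve the apparent effectiveness.

He should base both figures on bound protein, meaning protein offered minus protein recovered in the supernatant and rinses. Yield is bound protein divided by protein offered. Effectiveness is support activity divided by (bound protein × starting specific activity). A fall in the liquid's specific activity beyond replicate error would reveal the inactivation.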